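Subtracting urine from fluid drunk is meant to tell us how well a drink rehydrates an athlete. But concentrated milk drinks can leave unabsorbed carbohydrate holding water in the bowel. That water is scored as retained although it leaves in stool, so the stronger drink gets undeserved credit.

Likewise, measuring HIV's structural protein in culture fluid is meant to count released particles. Block their assembly with a drug and the reading can climb even as particles disappear, probably because unassembled protein gets out and is detected as well.

In each case, two pools are reported under the name of one, and the mixture shifts with the condition.

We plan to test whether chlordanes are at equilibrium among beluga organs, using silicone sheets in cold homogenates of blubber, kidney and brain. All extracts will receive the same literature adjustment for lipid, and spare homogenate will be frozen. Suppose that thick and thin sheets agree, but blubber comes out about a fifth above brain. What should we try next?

Look at that uniform adjustment. Wherever an uninvited pool varies in size, a fixed allowance leaves some samples too high and others too low. Here the intended pool is chlordane in the polymer. The counterpart of bowel water, or unassembled protein, is chlordane in absorbed lipid. An average allowance tends to remove too little for blubber and too much for brain, and could create the whole gap. We might announce a barrier protecting the brain without having evidence for one.

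Scaling by fat content won't rescue us. Each tissue has its own uptake, with differences of twofold or more: the few data available put brain near 0.3% of sheet mass and kidney, though leaner, near 0.6%. So repeat with the spare homogenate, weighing fresh sheets on a microbalance before exposure and after wiping, rinsing and drying. Divide each concentration by 1 + Kf, taking f as that sheet's fractional gain and K as the lipid/silicone partition coefficient, roughly 23. If uptake made the gap, this should close it.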